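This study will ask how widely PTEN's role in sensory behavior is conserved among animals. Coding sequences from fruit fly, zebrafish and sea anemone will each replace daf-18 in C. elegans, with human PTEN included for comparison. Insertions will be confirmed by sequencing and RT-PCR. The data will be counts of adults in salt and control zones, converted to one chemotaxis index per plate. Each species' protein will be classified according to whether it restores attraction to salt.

We will build every strain as daf-18 promoter, GFP::T2A, coding sequence and unc-54 3′ UTR, retaining the downstream selection cassette. Human PTEN rescues at single copy in this complete configuration, whereas between both native flanks it can be transcribed yet mimic a null. A simple swap could therefore masquerade as evolutionary divergence.

Interpretation will require the human control to exceed a same-day matched null well beyond plate variation. Because the design is supported only for human PTEN, other orthologs that fail will be recorded as unresolved and retested by overexpression from extrachromosomal arrays.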